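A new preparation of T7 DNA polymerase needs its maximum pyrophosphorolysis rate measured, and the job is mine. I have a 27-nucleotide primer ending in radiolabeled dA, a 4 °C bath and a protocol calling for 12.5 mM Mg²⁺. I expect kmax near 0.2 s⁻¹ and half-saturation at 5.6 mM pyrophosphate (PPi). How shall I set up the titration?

The range I need runs past what will stay dissolved. But solubility describes a solution's eventual state, and a fast enough measurement can be over before that arrives.

Magnesium limits PPi to about 5 mM, less than half-saturation. If I stop there, my kmax will be largely extrapolation.

Fresh Mg-PPi gives me about 30 seconds, which I'll verify by turbidity. I'll put PPi with magnesium-free enzyme–DNA, for 1–12 mM final, and trigger with Mg²⁺ plus 20 µM unlabeled dATP. At 8–12 mM the half-lives should be 5–6 seconds, so sampling to 20 seconds catches about 90%. Stalled late points would suggest precipitation. Even with PPi almost matching total Mg²⁺, this enzyme stays on its hyperbola, probably because nucleotide release sets the pace. I'll therefore fit the rates as measured, without any metal-occupancy adjustment.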